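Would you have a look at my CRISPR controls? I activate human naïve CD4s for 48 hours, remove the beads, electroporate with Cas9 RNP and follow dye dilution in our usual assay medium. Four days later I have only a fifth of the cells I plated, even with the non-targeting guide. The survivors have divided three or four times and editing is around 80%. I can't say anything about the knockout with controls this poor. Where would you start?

I'd start with the medium. If it has no added cytokine, you're removing the beads and the cells' own IL-2 just as they need to recover from electroporation. Try 100 to 200 IU/ml IL-2, or about 5 ng/ml IL-7 if IL-2 would mask your phenotype. Your editing is fine, but a fifth of input after three or four divisions means as few as 1 to 3% of plated cells left surviving descendants.

The next suspect is the electroporation itself. Keep time in buffer short, add warm medium immediately, rest the cells for 15 minutes at 37°C before moving them, and recover at about a million per ml. RNP toxicity is less likely, and you could test it by halving the dose.

To separate these, run unpulsed, pulsed without RNP and non-targeting cells, each with and without cytokine. Count with beads at 4, 24 and 96 hours. Gradual loss that includes unpulsed cells and is rescued by cytokine points to the medium. Early loss in both pulsed groups calls for a gentler programme, while loss only with RNP implicates its dose or preparation.

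If the assay must be cytokine-free, edit resting naïve cells, hold them in IL-7 for about five days, then label and activate. For the knockout comparison, add an AAVS1 guide, since non-targeting controls miss the cost of cutting.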